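## Sudden acid shrinks fixed nuclei

Swapping formaldehyde-fixed cultured human cells into acid, to make DNA dyes flash for localization microscopy, shrinks their nuclei despite fixation. In water at pH 3.6, expect to lose about 40% of nuclear volume within ten minutes, so distances read too short and densities too high.

The speed of acidification matters, and the same buffer distorts much less when it turns acidic over hours. Let glucose oxidase acidify it on the sample. Why acid shrinks nuclei is unknown.

Expect dense localizations with glucose oxidase, and high background, sparse flashes and rapid bleaching from direct acid. This isn't a like-for-like comparison, because the enzyme also removes oxygen, which could explain the better signal.

## Acidify on the sample

1. Stain fixed, permeabilized, RNase-treated cells with 12 nM YOYO-1 for 45–60 minutes, then wash.
2. Seal them in fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose. Aged buffer is already acidic and distorts nuclei. Pyranose oxidase does not acidify and gives no flashes.
3. Wait three to five hours, tracking pH in a parallel preparation. Expect it to fall below 4 around three hours and settle near 3.7 by five.
4. Record once isolated flashes appear under 1–2 kW/cm² near 490 nm, typically at about a fifth of the initial fluorescence.

## How far it holds

The shrinkage and its reduction hold for HeLa nuclei near pH 3.7 at confocal resolution. Finer distortion, or shrinkage on first contact with the fresh buffer, remains possible. The recipe also produces images in other mammalian cell lines. Adding acid directly is still reasonable when you need neither nuclear geometry nor single-molecule images.

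If you use other cells or fixatives, or need absolute dimensions, check preservation by labeling cells with 10 µM EdU for 12 minutes and attaching a spectrally separate dye after fixation. Compare nuclear volume and nearest-neighbor focus spacing in 3D confocal stacks of the same nuclei, first in plain PBS and then after acidification.

Expect to detect about a tenth fewer foci afterward. This inflates spacing, so a slight increase does not demonstrate swelling and can hide contraction.

## What to do

To salvage abruptly acidified data, measure shrinkage in your own buffer. For acidified water, the first thing to try is dividing measured volumes by 0.6, but this is not a validated correction, and rescaling cannot be assumed to restore fine structure.

By default, seal a new sample in fresh glucose oxidase buffer and let it acidify for three to five hours before recording.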